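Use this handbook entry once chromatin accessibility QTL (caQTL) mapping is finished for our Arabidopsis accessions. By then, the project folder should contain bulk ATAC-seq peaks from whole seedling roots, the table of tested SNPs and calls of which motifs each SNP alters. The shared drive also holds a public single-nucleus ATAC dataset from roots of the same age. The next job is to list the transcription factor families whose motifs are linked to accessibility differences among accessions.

1. Define each root cell type's open regions from the single-nucleus data. Any accession works, because we only need coordinates.
2. Select the caQTLs inside each set. Across whole roots, irrelevant variants and motif matches can bury an endodermis-specific factor.
3. Draw tested, non-associated SNPs from that same set. Outside controls would make its normal motif composition look like enrichment.
4. Run Fisher's exact test per motif and set (caQTL/control by altered/unaltered). Correct over all combinations, since each risks a false positive.
5. Compare with a pooled run, because evidence for the gain is limited.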